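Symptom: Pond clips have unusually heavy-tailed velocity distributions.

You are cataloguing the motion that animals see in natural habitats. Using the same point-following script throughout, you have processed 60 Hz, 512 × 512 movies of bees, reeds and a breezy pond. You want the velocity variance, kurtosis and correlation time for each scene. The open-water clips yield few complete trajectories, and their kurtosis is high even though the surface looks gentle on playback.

Ripples look alike and change shape as they travel, so a small piece of one can be mistaken for another. A Kanade-Lucas-Tomasi tracker may then report a large displacement that never happened, raising variance and kurtosis while weakening temporal correlation. Even the default window is vulnerable, so do not reduce it.

1. For the pond, increase the window from 31 × 31 to 129 × 129 and cut the pyramid from three levels to one. This is the essential change, because each match now draws on many ripples and stays close by.
2. Raise the forward-backward limit to 8 pixels. At 0.25, most pond tracks may be thrown out.
3. Plot velocity against time and examine any lone spikes against the footage. The benefit of these settings has not been quantified, so this check matters.
4. Leave the bees and reeds on the default window and levels, with the strict limit.

When reporting, mention that wide windows hide fine motion and that using only surviving tracks tends to understate variance and kurtosis.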